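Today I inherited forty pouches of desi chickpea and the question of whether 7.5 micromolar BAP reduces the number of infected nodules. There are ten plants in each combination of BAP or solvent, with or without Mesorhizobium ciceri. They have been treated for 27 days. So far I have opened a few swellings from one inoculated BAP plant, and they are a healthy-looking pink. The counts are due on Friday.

A mature chickpea pseudonodule induced by BAP can have a pink centre and peripheral vasculature with no rhizobia inside. The swellings I opened therefore prove nothing yet, and counting their like could erase the very reduction I am looking for.

I will total the structures on each plant, then section a random selection through the middle without exempting pink ones. My stain will be 0.05% toluidine blue at pH 4.4, timed using the inoculated solvent group as positive and the uninoculated BAP group as negative. The uninoculated solvent group is my contamination check.

To write "infected", I must see enlarged central cells with dark purple contents. If several sections show just small cells with clear interiors, I will write "uninfected", whatever the walls look like. Anything decayed is unscorable. Each plant's estimate will be its total multiplied by its own sampled infected fraction.

The evidence behind this colour problem is only qualitative, so I will note colour beside every score to see how often they disagree here. Friday's figures will describe infection and make no claim about fixation.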